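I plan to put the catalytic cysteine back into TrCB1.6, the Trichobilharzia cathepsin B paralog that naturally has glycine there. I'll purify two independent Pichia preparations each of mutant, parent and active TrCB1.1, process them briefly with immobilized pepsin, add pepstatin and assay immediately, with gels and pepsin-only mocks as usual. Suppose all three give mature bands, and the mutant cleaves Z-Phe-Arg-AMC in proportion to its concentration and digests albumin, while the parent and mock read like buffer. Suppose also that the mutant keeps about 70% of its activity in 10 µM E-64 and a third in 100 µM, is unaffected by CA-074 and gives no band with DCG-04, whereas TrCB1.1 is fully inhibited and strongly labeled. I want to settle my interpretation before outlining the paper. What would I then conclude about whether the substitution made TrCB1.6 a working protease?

Weak E-64 inhibition and no DCG-04 band would be odd for a cathepsin B, so I need to consider what else could reach the assay and cleave the substrates. Pepsin could leak from the beads and digest albumin, but pepstatin is present, Z-Phe-Arg-AMC is a poor match for it, and the mock is blank. A Pichia protease could copurify, perhaps as a precursor that pepsin activates. But the parent goes through the same host, purification and processing and reads like buffer. A contaminant would have to accompany a single substitution in two independent preparations while missing both parent preparations. That seems unlikely. Proportionality with concentration would not exclude one, but this comparison largely does.

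The mature bands argue against the parent being inactive merely because it failed to process. Released propeptide might linger on some mutant molecules and reduce labeling, but the molecules cleaving substrate must have accessible sites. Full inhibition and strong labeling of TrCB1.1 show that the reagents survive and work under these conditions.

The three odd results are also less independent than they look. E-64, CA-074 and DCG-04 are all epoxysuccinyl compounds that must sit correctly in the cleft to react. A paralog without its nucleophile has been free to accumulate other changes there, including in the occluding loop contacts that CA-074 needs. One poorly fitting cleft could explain all three. E-64 does inhibit more at the higher concentration, and if 10 µM removes only about 30% of the activity, little labeling by a related probe is unsurprising. That explanation remains an inference, and two concentrations cannot establish an inhibition mechanism.

The direct evidence is that activity against both a peptide and a protein appears when I replace glycine with cysteine. Inhibitor sensitivity describes what kind of active site I have made, and an unusual profile does not cancel that turnover.

I would conclude, with good confidence, that the substitution made TrCB1.6 a working protease after pepsin processing, with unusually low sensitivity to epoxysuccinyl inhibitors. The planned controls support that claim, and I can outline the paper around it.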